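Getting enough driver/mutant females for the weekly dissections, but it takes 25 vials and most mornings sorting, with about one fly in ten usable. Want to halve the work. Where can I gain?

The biggest gain is probably in the cross. One in ten is close to the one in eight expected when both parents are balanced. If the driver is healthy as a homozygote, crossing it to mutant/balancer makes one fly in four usable, so about 12 vials would do. Look for balancer-free flies in your driver stock and expand those.

Next, stop sorting daily. Females for dissection usually needn't be virgins, so collect two or three times a week and give them two days on yeast with males, provided that age range suits your experiment. Take the parental virgins from the driver stock, unless the mutation is X-linked and the males are inviable or sterile.

You can also replace the vials with three or four bottles, each with about 20 virgins and 8 males, flipped every three days. The same parents will serve for about two weeks.

If the driver must stay balanced, put both stocks over balancers visible before adulthood, such as TM6B with Tubby or a fluorescent CyO. Transfer only unmarked larvae or pupae, and you'll just have to sex the adults.

Before rebuilding anything, count every class from two vials until eclosion finishes. If your class falls well below its expected share, reduce crowding and keep collecting later, as those flies may develop slowly.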